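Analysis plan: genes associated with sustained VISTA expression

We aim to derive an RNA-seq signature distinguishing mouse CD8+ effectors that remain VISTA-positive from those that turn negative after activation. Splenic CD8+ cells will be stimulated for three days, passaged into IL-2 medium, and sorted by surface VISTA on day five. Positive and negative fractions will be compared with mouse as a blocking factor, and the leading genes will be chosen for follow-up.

The day-three passage determines whether the sorted labels are meaningful. A customary split to 1 × 10⁶/mL removes surface VISTA within 24 hours, so the negative fraction would include cells that dilution alone had turned negative. Dense effectors retain it for 72 hours or more.

We will therefore passage into 96-well plates at no less than 3 × 10⁶ live cells/mL and harvest just before sorting. Since only one laboratory has established this figure, we will stain before passage and a day later, and investigate any drop before ordering libraries.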